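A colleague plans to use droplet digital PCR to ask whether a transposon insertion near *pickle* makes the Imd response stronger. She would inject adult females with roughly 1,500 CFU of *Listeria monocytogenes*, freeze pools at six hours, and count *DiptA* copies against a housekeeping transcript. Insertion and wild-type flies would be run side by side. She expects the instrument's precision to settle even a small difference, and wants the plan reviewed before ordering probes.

The infection and sampling can stay, but the probe order should change. Six hours into this infection, females lacking Pickle or Pirk have no more *DiptA* or *DiptB* than infected wild type. Counting droplets cannot recover a difference that is absent from the RNA, so she could get a very precise negative result for an insertion that really disables the gene. The transcript that does rise further is *Attacin D* (*AttD*), and it should be her main endpoint.

She should order *AttD* and *DiptB* probes along with *DiptA* and the housekeeping assay. *AttD* suits this challenge because its induction relies on Imd alone. Pickle restrains only transcription that Relish drives by itself, and a target that also receives Toll input would hide its loss.

She should also add a *pirk* mutant. Findings on these readouts are mixed across laboratories, and a line known to be derepressed will tell her whether the assay works at her own dose and time. All three genotypes need replicate infected pools and unchallenged pools, the latter to show any difference in resting expression.

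For each pool, she should measure every target from one cDNA preparation, diluting as needed so that abundant transcripts leave enough negative droplets to count. She should divide target concentration by housekeeping concentration, correct for dilution, and divide again by the mean ratio for infected wild type.

The *pirk* pools come first in the analysis. If none of the targets is above wild type there, she should try a different time, dose or transcript before making any claim about the insertion. If Diptericins reveal *pirk*, they can be reported beside *AttD*. Once *AttD* reveals it, she should score the insertion on *AttD* without requiring Diptericin agreement, and confirm any excess over a deficiency or by rescue before attributing it to *pickle*.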